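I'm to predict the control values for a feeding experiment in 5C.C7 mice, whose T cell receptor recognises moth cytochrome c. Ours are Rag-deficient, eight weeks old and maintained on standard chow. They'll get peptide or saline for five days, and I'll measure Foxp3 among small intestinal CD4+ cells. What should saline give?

Most people would worry about second receptors selecting regulatory cells, but Rag deficiency excludes those.

What remains is that the tissue might furnish its own version of my stimulus, lifting the baseline. Freshly cut brain slices can internalise receptors before any drug arrives, probably in response to their own released peptide. Gut antigens might likewise pre-empt my peptide and make it seem ineffective.

I can't assume zero. Rag-deficient DO11.10 mice never given ovalbumin can exceed wild-type gut Foxp3+ percentages, with essentially nothing in thymus and little in spleen. Their cells are partly diet-dependent and pass for thymic by Helios, Neuropilin-1 and demethylation. That finding varies by lab, and for 5C.C7 it's just a suspicion. I'll settle it by measuring frequencies and counts in untreated gut, spleen and thymus, on both chow and purified diet.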